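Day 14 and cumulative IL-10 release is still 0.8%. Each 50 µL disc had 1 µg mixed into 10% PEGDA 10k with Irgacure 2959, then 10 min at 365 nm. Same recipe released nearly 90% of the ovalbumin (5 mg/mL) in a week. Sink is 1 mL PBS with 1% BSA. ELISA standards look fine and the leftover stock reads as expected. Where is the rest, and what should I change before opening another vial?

Most of your IL-10 is probably still in the discs, coupled to the network or damaged by radicals during curing. At 20 µg/mL, it was 250 times more dilute than the ovalbumin, so a loss invisible with ovalbumin could consume the whole dose.

In order of likelihood, I would address these causes:

1. Radicals attacked the protein. Cure and wash blank discs, then soak each in 250 µL of about 2 µg/mL IL-10 for 24 hours at 37 °C. Assay the leftover solution to estimate uptake.
2. The mesh traps it. Ovalbumin's similar size argues against this, but aggregates could stick. Try 20 kDa PEGDA if crushing frees protein.
3. Released IL-10 loses its ELISA signal in the sink or storage. Sample daily into low-bind tubes and freeze once.

Before opening another vial, crush a day 14 disc and extract overnight in sink buffer. Little recovery points to coupling or damage. Use leftover stock to compare IL-10 plus initiator with and without UV, soaked discs, and a spike held in sink buffer with a blank disc at 37 °C. These test damage, the fix and loss after release, respectively. Don't count on BSA protecting it during curing.

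Soaked PEGDA releases mostly within days. Copolymerising 5% 3-sulfopropyl acrylate can hold positively charged cytokines for weeks, but pilot it, since IL-10 may bind weakly. Alternatively, use radical-free PEG vinyl sulfone and PEG thiol gels. Confirm activity by suppression of LPS-induced TNF in macrophages, and run future pilots with IL-10 at its real concentration.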